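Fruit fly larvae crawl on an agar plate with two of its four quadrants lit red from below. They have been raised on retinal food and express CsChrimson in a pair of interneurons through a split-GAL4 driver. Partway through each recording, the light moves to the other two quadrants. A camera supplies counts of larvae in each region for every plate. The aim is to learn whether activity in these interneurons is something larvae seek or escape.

Begin with what moves an animal into a quadrant. Its score, PI = (number in light − number in darkness) / total, reflects a positional bias P, a response B to the light in that genetic background, and the change A caused by activating the target cells. Treating these as additive and leaving out noise gives:

PI₁ = A + B + P

Moving the light reverses only the positional term:

PI₂ = A + B − P

The average is A + B. A test against zero therefore asks whether that sum vanishes, and extra plates only estimate the sum more precisely. Whenever A = −B, a real effect produces a score of exactly zero.

Isolating A requires animals that share B but lack A. Background matters here: in adult flies, empty split-GAL4 controls carrying the effector can be drawn to red light even when empty conventional GAL4 controls are not. Support for this is slim, and it gives neither the sign nor the size of B in larvae. The procedure must therefore measure B.

1. Cross both enhancerless hemidrivers, preferably at matching insertion sites, to the same effector stock. Omitting retinal does not replace this cross.
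2. Alternate control and experimental plates, matching age, rearing, retinal and illumination.
3. Average a fixed window at the end of both light periods, allowing enough crawling time, to obtain one value per plate.
4. Subtract the genotype means, giving ΔPI = (A + B) − B = A.
5. Because independent variances add, use SE = √(s₁²/n₁ + s₂²/n₂), where s is the standard deviation among plates and n counts plates. Form a confidence interval, adjusted if several lines are tested.

An interval wholly below zero indicates relative avoidance, and one wholly above indicates relative approach. Only an interval inside a preset margin supports a negligible effect. Finally, check the assumptions by comparing time courses, tracking B across days, inspecting expression throughout the nervous system and repeating with another driver.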